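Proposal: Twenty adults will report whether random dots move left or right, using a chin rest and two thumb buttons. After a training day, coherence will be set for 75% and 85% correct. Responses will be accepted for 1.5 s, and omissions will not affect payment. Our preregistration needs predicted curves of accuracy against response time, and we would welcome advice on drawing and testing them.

Review: Your training day teaches the length of a trial along with the task. Once a stopping time is familiar, people can adjust to it, probably by committing on ever thinner evidence as it nears.

If you simulate a constant decision threshold and cut the output at 1.5 s, your curves will flatten above chance, and could finish about 20 percentage points too high. You would register a prediction that ordinary behaviour might contradict.

Even without a penalty, I would predict an early peak, a gradual descent to roughly 50% at the deadline, and omissions typically below 1%. Draw the easier condition falling further, so that the curves meet. Not every laboratory finds this, so register a test too.

Count each participant's omissions in each condition. Fit accuracy with two joined logistic segments, constraining the first slope to be nonnegative and choosing the join by grid search on squared error. Report the group confidence interval at 1.5 s, and count the prediction as supported only if steep decline, near-chance endpoints and rare omissions occur together.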